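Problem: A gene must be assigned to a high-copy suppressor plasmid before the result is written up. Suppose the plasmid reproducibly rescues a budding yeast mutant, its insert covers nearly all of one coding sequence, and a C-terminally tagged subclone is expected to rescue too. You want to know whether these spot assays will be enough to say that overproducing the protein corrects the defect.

Possible trap: Both constructs may have altered C-termini. Vector-encoded tails and tags can turn a non-suppressor into a suppressor, as established for Sgv1, so check other genes before trusting their agreement.

Action: Sequence both insert–vector junctions, translate any frame running into the vector until it stops, and list residues removed and added. Put the complete, untagged gene, with native promoter and 3′ UTR, into the same vector. Spot it with empty vector and both constructs on shared plates.

Decision: Require comparable untagged rescue for a dosage claim. Otherwise, keep the candidate and report the exact rescuing allele.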